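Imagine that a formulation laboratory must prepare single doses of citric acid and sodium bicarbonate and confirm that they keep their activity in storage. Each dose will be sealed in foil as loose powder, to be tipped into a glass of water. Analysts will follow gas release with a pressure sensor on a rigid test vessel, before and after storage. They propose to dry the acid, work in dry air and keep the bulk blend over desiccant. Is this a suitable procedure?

It is. Drying the acid needs second thoughts when the powder must burst the outlet of a gelatin capsule that lacks enteric covering. There it slows pressurization and forfeits more than half the burst pressure, while desiccant makes the shell brittle. This product is a loose drink powder. It has no shell or outlet, and the sensor merely tracks how much gas forms. The real threat is moisture, which starts the reaction early. The reaction itself produces water, so a little dampness can spoil a whole dose.

The usual procedure applies.

1. Use anhydrous citric acid, or vacuum-dry the monohydrate to constant mass, warming it gently. Let it cool in a desiccator.
2. Keep the bicarbonate dry at room temperature. Avoid strong heating, which converts it to carbonate and reduces the gas yield.
3. Weigh and blend in low-humidity air with dry tools. Complete neutralization takes three moles of bicarbonate per mole of acid, or about 1.31 g per gram of anhydrous acid.
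4. Hold the bulk blend in a tight container with desiccant. Fill the foil sachets promptly, seal them and inspect the seams.
5. Establish a baseline with several fresh doses. Use a pressure-rated vessel with ample headspace and a relief valve, and close it before powder and water meet. Record the final pressure rise and the time taken to reach it.
6. Repeat after storage with the same dose, water volume, headspace, temperature and stirring. Some carbon dioxide stays dissolved, so readings are comparable only under matching conditions.
7. Divide the stored pressure rise by the fresh one to estimate the fraction of activity retained. Look also for caking or swollen sachets, which suggest premature reaction.

Nothing in this product benefits from retained water. The laboratory should use dry ingredients, dry air and desiccant as proposed.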